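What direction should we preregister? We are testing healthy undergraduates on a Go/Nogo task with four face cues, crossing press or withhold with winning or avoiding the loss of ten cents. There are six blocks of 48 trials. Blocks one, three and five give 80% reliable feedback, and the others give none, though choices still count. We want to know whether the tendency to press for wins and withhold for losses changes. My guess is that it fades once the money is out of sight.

Preregister a larger Pavlovian bias without feedback. The faces retain their learned value, and pressing tends to fall mainly for those signaling loss. An increase near 40% is plausible, although the evidence is narrow enough that I would plan for less.

Specify these expectations too: go-to-win holds steady, go-to-avoid declines, nogo-to-win improves slightly and nogo-to-avoid improves most. Overall accuracy can thus rise with the bias. Report it alongside all four conditions and go minus nogo accuracy.

Your index is (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Test it using accuracy ~ action × valence × block type × centered block number, which allows for your hidden outcomes coming later. Assign +0.5 to nogo, avoid and no-feedback, and −0.5 otherwise. You are predicting a positive action × valence × block type coefficient. Include its random slope by participant where possible, or you may overstate precision. Add a trial-level logistic fit to check dependence on the percentage scale.

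Leave the mechanism open. Reduced perceived control and a broad reluctance to press, with go-to-win near ceiling, both fit this pattern. Asking about control after each block would help distinguish them.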